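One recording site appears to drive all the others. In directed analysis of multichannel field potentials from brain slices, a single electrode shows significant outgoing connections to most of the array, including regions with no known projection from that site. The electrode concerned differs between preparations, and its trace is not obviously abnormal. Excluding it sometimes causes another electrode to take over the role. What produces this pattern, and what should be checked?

The likeliest cause is a signal shared across the array, combined with unequal noise between electrodes. Reference activity, bath pickup or a volume-conducted field reaches every channel, and the electrode that records it most cleanly best predicts the others. It therefore appears to drive them while looking entirely normal. Removing it promotes the next best electrode, and differences in contact and impedance explain why the site varies between preparations.

Look first for high coherence with near-zero phase lag across distant sites, and compare the hub's noise floor and impedance with those of other electrodes. Then add independent noise to equalise the noise floors and refit. If the hub fades or moves, signal quality is probably responsible. A recording in bath solution alone, or after tetrodotoxin, helps locate the shared signal, since a hub that persists cannot reflect propagating spikes.

If the source is instrumental, check the reference electrode, grounding and perfusion, briefly stopping the pump to see whether the signal disappears. For existing data, use bipolar derivations from non-overlapping neighbouring pairs, or current source density where the geometry allows. A common average is less suitable, as it can redistribute contamination and makes the full channel set rank deficient. Repeat the analysis on time-reversed data as well. A true lagged influence should reverse its net direction, whereas one caused by mixing and noise generally does not.

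A second possibility is a timing difference between channels, caused by electrode filtering or sequential sampling. Apply a common test signal to the bath and correct any measured delays. Less likely, given the anatomy, is a real initiation site for spreading bursts, which should show latencies that increase with distance. Repositioning the slice separates these, because a biological source follows the tissue and a hardware fault stays with the channel.

Any hub that survives these checks is best tested by a cut or local inactivation, which should change activity at its supposed targets.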